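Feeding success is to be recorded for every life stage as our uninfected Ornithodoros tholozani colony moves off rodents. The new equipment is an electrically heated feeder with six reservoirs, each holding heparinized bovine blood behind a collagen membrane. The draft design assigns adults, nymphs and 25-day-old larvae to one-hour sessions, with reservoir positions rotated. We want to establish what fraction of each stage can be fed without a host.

Larvae will be taken out of the reservoir rotation and analysed separately. The heated feeder still presents a membrane, to which they appear too small to attach. They will instead lie overnight directly in heparinized bovine blood at 35°C, with 100 µL and five larvae in each microcentrifuge tube. Most survive this. After three phosphate-buffered saline washes and drying, engorged individuals will be housed alone. We will report the fed and dead fractions of all those immersed. A small, timed batch will be followed through moulting first, because no optimal exposure is known.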